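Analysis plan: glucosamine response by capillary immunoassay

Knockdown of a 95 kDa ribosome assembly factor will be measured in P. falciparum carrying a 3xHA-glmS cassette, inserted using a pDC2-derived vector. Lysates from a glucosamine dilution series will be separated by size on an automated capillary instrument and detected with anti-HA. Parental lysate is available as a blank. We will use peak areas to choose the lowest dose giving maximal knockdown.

If the vector encodes HA-tagged Cas9, every run will include stage-matched parasites expressing it without the tagged factor, verified by a full-length peak. On blots, persisting Cas9 appears near 168 kDa and sometimes near 95 kDa. That presumed fragment, absent from parental blanks, could create a false knockdown plateau. Evidence is sparse and capillary sizing can differ, so this control will locate any interference. We will integrate only a glucosamine-responsive peak absent from both controls. Merged peaks will require a factor-specific antibody or a clone shown to lack Cas9.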